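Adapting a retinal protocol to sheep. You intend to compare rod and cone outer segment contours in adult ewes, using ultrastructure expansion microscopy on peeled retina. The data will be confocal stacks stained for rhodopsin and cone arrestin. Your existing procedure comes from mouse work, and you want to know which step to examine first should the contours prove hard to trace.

Suspect short fixation. Adult dog outer segments swell unevenly and are severely damaged when expanded after just 15 minutes in 4% paraformaldehyde (PFA), even though cilium widths look normal. The mechanism is unresolved.

Try leaving the eyecup in 4% PFA for 3 hours and 2% PFA for 24 hours, and only then punch and peel. This helps in dogs but needs confirming in sheep, so score shape blind against briefly fixed neighboring tissue. If both are damaged, review handling. If the brief preparation is intact, retain it. If only the longer one is, switch.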